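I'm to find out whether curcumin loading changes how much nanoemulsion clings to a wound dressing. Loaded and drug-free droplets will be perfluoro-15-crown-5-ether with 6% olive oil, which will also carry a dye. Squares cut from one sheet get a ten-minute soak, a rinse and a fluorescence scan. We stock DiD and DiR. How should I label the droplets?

Variation between dressing lots is the obvious worry, but everything comes from one sheet. What bothers me more is that the ingredient I'm testing will be packed beside my reporter, in one group only.

A treatment that touches the reporting step can pass for a change in the thing reported. In malaria screens, doses toxic to liver cells can make a good drug look inactive, possibly because sick cells fail to clear the damaged parasites being counted.

My reporting step is the light given off per droplet. If curcumin lowers that, I'll conclude that loaded droplets rinse off more easily.

And curcumin does dim DiD in these emulsions, despite absorbing over 200 nm away, while leaving the closely related DiR essentially alone. The reason is unknown and the evidence slim, so DiR is a first choice that I still need to verify. I'll make both emulsions with identical oil, cosolvent and processing, resuspend them, and read triplicates from neat to 1:16 in water at 750/780 nm and fixed gain. I'll accept DiR if the blank-subtracted loaded/drug-free ratio matches 1 within batch variation.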